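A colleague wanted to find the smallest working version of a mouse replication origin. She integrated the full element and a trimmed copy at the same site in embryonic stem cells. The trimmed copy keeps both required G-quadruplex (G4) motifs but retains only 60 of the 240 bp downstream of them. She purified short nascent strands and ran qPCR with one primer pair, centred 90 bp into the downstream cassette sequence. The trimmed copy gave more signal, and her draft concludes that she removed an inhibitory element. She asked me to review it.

The conclusion is premature, because her amplicon lies 330 bp from the last G4 in the full element and only 150 bp away in the trimmed copy. Nascent strands are long, but their abundance still forms a peak, and a move of this size can change the signal about twofold without any change in origin strength.

She should measure both at the same distance. Count from the 3′ end of the last required G4, downstream along the G-rich strand. For a chosen distance D and L bp of remaining origin sequence, centre the amplicon D − L bp into the cassette. With D at 330 bp, her existing pair suits the full element, while the trimmed copy needs one centred at 270 bp, give or take 20.

She should calibrate each pair on that line's genomic DNA and normalise to a strong endogenous origin, allowing for copy number. The twofold estimate rests on little evidence, so she should also run both pairs on two independent clones per construct and plot enrichment against distance. An inhibitory element becomes plausible if the trimmed copy stays higher at matched distances.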